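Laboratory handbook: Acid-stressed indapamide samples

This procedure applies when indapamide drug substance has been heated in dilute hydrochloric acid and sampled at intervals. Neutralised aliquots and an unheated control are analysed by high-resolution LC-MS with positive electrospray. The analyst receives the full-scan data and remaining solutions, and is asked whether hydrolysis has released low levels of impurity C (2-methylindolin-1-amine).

1. Search first at m/z 147.0917, with 149.1073 as a separate supporting trace, using about ±0.003 Da. The amine readily sheds two hydrogens, so searching only for [M+H]⁺ risks a false negative.

2. Verify the choice with fresh standard in low-energy full scan, because it is not established across instruments. Keep the ion with the best repeatable signal-to-noise ratio in spiked hydrolysate. Waive the weaker ion near the detection limit.

3. Assign peaks by retention time, running 2-methylindol-1-amine as well if available. This degradant also gives 147.0917, and no mass resolution distinguishes the two.

4. Monitor response and ion ratio across levels, matrices and the sequence, since oxidation can vary.

5. If the amine is absent, inspect 145.0760 for further oxidation, and acquire negative-mode data for the partner acid at 233.9633. The amine may have formed and then reacted away.

6. Compare the products with the loss of indapamide to see what remains unexplained. Measure the parent as [M+H]⁺, because its amino group is acylated.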